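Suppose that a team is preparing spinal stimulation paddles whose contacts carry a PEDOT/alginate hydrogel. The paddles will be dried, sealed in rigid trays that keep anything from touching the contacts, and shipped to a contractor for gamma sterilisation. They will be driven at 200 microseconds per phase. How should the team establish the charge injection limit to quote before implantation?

Scuffing of the soft coating in transit is the obvious worry, but the trays keep its surface clear of contact.

Less obviously, the article that leaves the coating bench has further processing ahead of it. Steps meant only to preserve or clean a material can also change how it works, leaving early measurements out of date.

In another conductive hydrogel, PEDOT/PVA-taurine, drying and ethylene oxide sterilisation appear to lower the injection limit even while charge storage capacity looks normal. Both the gel and the sterilant differ here, so this is grounds for suspicion only. If the paddles do suffer a loss, however, a figure from fresh contacts would promise too much.

Paired measurements should settle it. Soak test paddles in buffered saline for 24 hours and determine the limit from voltage transients at 200 microseconds. Dry, irradiate and fully rehydrate those same paddles, then repeat with identical pulses and the same voltage criterion. Include some that are only dried and rehydrated, to distinguish the effect of irradiation. Average the contacts on each paddle and calculate its after-to-before ratio. Whatever storage capacity shows, quote the limit measured by pulsing after sterilisation and rehydration.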